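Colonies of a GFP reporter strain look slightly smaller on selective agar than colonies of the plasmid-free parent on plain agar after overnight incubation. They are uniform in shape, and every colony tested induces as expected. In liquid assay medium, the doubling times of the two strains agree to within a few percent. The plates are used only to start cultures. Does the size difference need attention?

No, the size difference doesn't need attention. Slightly smaller colonies are common on selective agar, because resistant cells still pay a small cost for coping with the antibiotic and carrying the plasmid. The checks that matter for your assay are all reassuring: the colonies are uniform, they induce properly, and the strains grow at essentially the same rate in the assay medium.

Carry on picking typical, well-isolated colonies from selective plates, and restreak from the frozen stock every week or two. If they are awkwardly small to pick, give them a few more hours. It would only be worth another look if you began seeing a mixture of large and tiny colonies, weaker induction or slower growth in liquid.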